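What connects the two things I've been reading? One concerns vimentin, a structural protein that forms thick bundles with zinc. These are obvious on an unwashed slide but scarce on electron microscope grids, probably because they adhere badly or get blotted off.

The other concerns retinas, which lose part of their cell-poor margin during dissection, making the rest seem misleadingly crowded. The physical causes differ, but both preparations omit a particular kind of material.

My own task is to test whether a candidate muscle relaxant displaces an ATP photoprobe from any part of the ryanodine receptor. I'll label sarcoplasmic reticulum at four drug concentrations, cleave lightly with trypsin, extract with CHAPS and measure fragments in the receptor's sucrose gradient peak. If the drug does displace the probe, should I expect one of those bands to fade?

Only if the affected piece reaches my gel. I'm selecting for pieces that stay together, and a change confined to excluded material is invisible. The peak is my grid or trimmed retina, and a loose domain would be the lost bundles or margin. I could get steady bands and wrongly reject the drug. With retinas one can settle for comparing a shared region, but my question covers the entire receptor.

The cleaved channel can sediment normally yet leave a big, intensely labeled fragment near the top, probably an effect of detergent. The evidence is narrow, so I'll check my own preparation. I'll screen every fraction and the pellet with and without excess ATP, sequence competable bands to separate receptor from labeled calcium pump, and compare with an unspun digest of labeled, purified receptor. Then I'll follow each fragment's dose response wherever it sediments.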